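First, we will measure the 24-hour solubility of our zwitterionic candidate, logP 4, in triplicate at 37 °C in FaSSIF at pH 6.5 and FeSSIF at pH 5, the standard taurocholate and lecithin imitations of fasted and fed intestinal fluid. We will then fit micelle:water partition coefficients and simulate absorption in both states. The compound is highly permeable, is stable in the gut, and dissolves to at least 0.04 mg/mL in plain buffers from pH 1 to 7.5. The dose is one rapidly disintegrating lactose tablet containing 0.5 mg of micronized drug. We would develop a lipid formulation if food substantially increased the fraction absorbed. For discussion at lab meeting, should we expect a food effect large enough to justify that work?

With a logP of 4, the compound may well partition into bile salt and lecithin micelles, and FeSSIF contains about five times as much of those components as FaSSIF. We could easily see higher fed solubility. That would raise the fraction absorbed only if something were left unabsorbed when fasting.

Our 0.5 mg dose needs just 12.5 mL to dissolve at 0.04 mg/mL. In a 250 mL glass of water it reaches 5% of saturation. That water is steadily absorbed, but even 50 mL of remaining intestinal fluid could hold four doses. The zwitterion will also change charge as it leaves the stomach, which might suggest precipitation near its isoelectric point. However, our solubility floor holds from pH 1 to 7.5, so the solution should stay undersaturated along the way.

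Could dissolution be too slow? A small particle's lifetime is roughly its density times its radius squared, divided by twice the product of diffusivity and solubility. Assuming a radius of 2.5 micrometres, a density of 1.3 g/mL and a diffusivity of 500 square micrometres per second, we get about three minutes. Even tenfold slower dissolution would fit comfortably within three or four hours of small intestinal transit, and the tablet itself adds little delay.

After a meal, micelles could lower the free concentration, and the stomach will empty more slowly. But micellar drug exchanges rapidly with the water, replenishing what crosses the gut wall, and a stable compound loses nothing by waiting in the stomach. We might see a later, lower plasma peak with much the same total uptake. Given the high permeability, fasted absorption should already be nearly complete, leaving food almost nothing to improve.

The message for lab meeting is that a food effect large enough to justify a lipid formulation is very unlikely. We can run the measurements and simulations as planned, expecting nearly complete absorption in both states at this dose, even if the two solubilities differ severalfold.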